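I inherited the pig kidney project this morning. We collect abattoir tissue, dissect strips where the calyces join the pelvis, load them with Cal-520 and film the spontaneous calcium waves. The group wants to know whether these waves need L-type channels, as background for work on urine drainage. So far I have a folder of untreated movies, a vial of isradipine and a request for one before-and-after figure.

Suppose isradipine wipes out the waves. I could not credit L-type channels on that alone, since it inhibits T-type channels too. Swapping to nicardipine would give me the reverse problem, because Cav1.3 might keep working. The two drugs can give opposite verdicts in mouse pelvis. The evidence for why is thin, and I will have to find out whether pigs behave similarly.

So I need to order nicardipine and the selective T-type blocker TTA-A2. Each kidney will supply a strip for each drug and a fourth for vehicle. I'll climb from 1 nM to 10 µM in factors of ten, with a ten-minute wait and a five-minute movie per level. I'll average wave rate, amplitude and travel per pig, and watch for movement, since a dark strip may still contract.

If both dihydropyridines suppress waves at submicromolar levels, I can argue for L-type dependence. If nicardipine fails and isradipine succeeds, my caption says "isradipine-sensitive waves". Slowing in TTA-A2 would point to a T-type role without telling me what isradipine hit. If everything persists, I still haven't excluded L-type channels.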